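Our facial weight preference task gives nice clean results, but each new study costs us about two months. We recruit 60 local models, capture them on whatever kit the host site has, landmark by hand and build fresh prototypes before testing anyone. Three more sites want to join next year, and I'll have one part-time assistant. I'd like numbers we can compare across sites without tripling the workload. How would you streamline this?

I'd build one stimulus set and use it everywhere, since fresh models and kit confound site with stimuli.

1. Choose 20 to 30 identities from your best existing captures, covering the sites' populations, with consent for sharing. Keep to one format and view: young men's faces can be set over a BMI unit heavier in two-view 3D than in frontal photographs, mimicking a site difference.
2. Apply fixed prototypes, using identical BMI steps and limits.
3. Host one browser task with screen size calibration, random starting points and back-translated instructions, so sites only recruit observers.
4. Run about 30 observers on both old and new versions to link your earlier results. Link each format separately, since its offset for your faces is unknown.

If local faces matter to your question, add a small local set alongside the shared one, using one travelling camera kit. Automatic landmarking, for example through webmorphR, leaves your assistant only the corrections. Check jawlines especially, because they carry much of the weight signal.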